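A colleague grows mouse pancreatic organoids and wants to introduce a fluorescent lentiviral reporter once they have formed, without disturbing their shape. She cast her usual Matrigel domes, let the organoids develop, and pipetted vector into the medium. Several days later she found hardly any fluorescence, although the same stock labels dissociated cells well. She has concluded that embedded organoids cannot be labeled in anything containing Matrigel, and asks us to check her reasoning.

Her conclusion holds for pure Matrigel, which admits almost no transduction once set. It does not extend to Matrigel blended with dilute alginate microgels. That blend largely removes the barrier, even though Matrigel still fills the gaps and bulk alginate is known for its tight mesh.

She should mix packed 0.5 wt% alginate microgels 1:1 with Matrigel at 4 °C, seed at a consistent shallow depth, and set the gel for 5–10 minutes at 37 °C. When the organoids have formed, she can add vector to the medium as before. A reasonable planning figure is eight or nine positive organoids in ten.

That expectation rests on breast cancer organoids and a single reporter, so pancreas needs a small pilot of dose and exposure time. She should include pure Matrigel, suspension-transduced and vector-free controls. After a few days, she should count both positive organoids and labeled cells within them, since a glowing organoid may be only partly labeled. If every cell must carry the reporter, she should transduce in suspension and select before embedding.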